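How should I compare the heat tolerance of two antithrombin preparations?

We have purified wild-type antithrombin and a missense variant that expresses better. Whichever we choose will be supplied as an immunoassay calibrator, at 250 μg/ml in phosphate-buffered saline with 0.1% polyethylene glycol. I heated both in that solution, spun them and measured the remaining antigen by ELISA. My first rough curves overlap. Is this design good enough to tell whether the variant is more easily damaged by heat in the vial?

Best answer: Yes, it is. Overlapping curves in buffer can mislead when the real question concerns a protein inside cells. There, hundreds of grams of macromolecules per litre favour self-association and can expose a weakness that dilute buffer hides. For that question, you would heat both proteins with and without a crowder such as 30% Ficoll.

Your calibrator, however, will sit in the same dilute solution that you tested, and 0.1% polyethylene glycol is too little to crowd it. Keep your design and finish it properly.

1. Bring both proteins to 250 μg/ml in one batch of the calibrator buffer. Aggregation depends on concentration, so match them carefully.
2. Locate each transition with a pilot from 37 to 70°C, unless your rough curves already cover it.
3. Set up at least three tubes per protein at every 2°C around the transition. Keep matched controls at 4°C.
4. Heat the two proteins side by side for two hours.
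5. Chill the tubes and centrifuge them, along with the controls, at 10,000 × g for 20 minutes.
6. Assay the supernatants by polyclonal ELISA, and express each reading as a percentage of that protein's own 4°C control.
7. Fit the midpoint of each curve, T50. Report ΔT50 = T50(variant) − T50(wild type) with its confidence interval.
8. Examine the supernatants by native PAGE or gel filtration, because soluble oligomers can mask epitopes. If the substitution introduces a cysteine, also compare reducing and non-reducing gels for disulphide-linked dimers.

Decide beforehand how large a drop in T50 you could accept. If the interval excludes a drop that large, you can treat the variant as comparably heat tolerant in this formulation. A shelf-life claim will still need the usual storage testing.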